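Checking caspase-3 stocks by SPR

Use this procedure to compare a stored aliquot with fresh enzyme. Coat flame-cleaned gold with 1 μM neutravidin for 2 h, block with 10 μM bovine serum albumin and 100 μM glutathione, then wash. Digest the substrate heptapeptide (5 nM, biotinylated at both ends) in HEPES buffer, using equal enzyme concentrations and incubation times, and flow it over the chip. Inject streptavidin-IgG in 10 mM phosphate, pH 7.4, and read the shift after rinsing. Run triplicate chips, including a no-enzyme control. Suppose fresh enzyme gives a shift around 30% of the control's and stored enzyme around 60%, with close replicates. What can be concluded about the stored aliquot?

I first need the direction of the signal. Intact peptide attaches through one biotin and offers the other to streptavidin-IgG, while cleaved fragments attach without offering a second biotin. More cleavage therefore means a smaller shift. Fresh enzyme removes about 70% of the control signal and stored enzyme about 40%.

Could the bulky label simply be sticking to the chip? Some may, although albumin, glutathione and the rinse should limit it. The fresh-enzyme result also caps any common background at about 30% of the control. Because the chips are treated alike, such background would raise all the readings without creating the gap. The stored-enzyme chips would need extra sticking worth 30% of the control, reproducibly, which I find implausible with equal enzyme additions. A no-peptide chip would measure the floor.

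I am more careful about converting shifts to activity, because substrate depletes and fragments compete for surface sites. If the shift tracks intact peptide and digestion is first order, the relative activity is ln(0.6)/ln(0.3), or about 0.42. The simple ratio of signal drops gives 0.57. That affects the size of the loss, but leaves its direction unchanged.

I conclude that the stored aliquot is still active but has lost a substantial part of its activity, retaining very roughly 40 to 50% of that of fresh enzyme. For a firmer figure to adjust dosing, I would read its shift against a dilution series of fresh enzyme.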